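The specks floating around a piece of cultured mouse gut are easily poured away. They are villi, shed from its lining, and they can contain all of its detectable response to a stimulus. Without them, responsive tissue appears inert.

The pellet under a spun worm homogenate looks equally disposable. Without detergent, however, it contains membranes and their attached proteins, so a protein that has merely moved there seems depleted. Each routine tidying step removes a distinctive share of the thing being measured.

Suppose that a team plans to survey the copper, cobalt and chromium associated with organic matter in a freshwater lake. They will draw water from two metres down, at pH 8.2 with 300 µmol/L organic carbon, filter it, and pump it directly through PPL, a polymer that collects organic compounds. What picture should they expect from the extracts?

Their counterpart to the specks and the pellet is the water leaving the cartridge. Natural metal-binding molecules are mostly charged at this pH, and tend to pass through. The survey will probably understate all three metals, and distort their proportions.

In rivers, acidifying to pH 2 captures about four times the organic matter, more than offsetting the metal that acid dislodges. Copper yield doubles, cobalt quadruples and chromium climbs tens of times. But copper's gain disappears midway along an estuary, so water type matters, and the lake needs its own check. The team should split one filtered sample, take half to pH 2 with trace-metal-grade hydrochloric acid, extract both halves in replicate, and choose by each metal's yield after subtracting blanks.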